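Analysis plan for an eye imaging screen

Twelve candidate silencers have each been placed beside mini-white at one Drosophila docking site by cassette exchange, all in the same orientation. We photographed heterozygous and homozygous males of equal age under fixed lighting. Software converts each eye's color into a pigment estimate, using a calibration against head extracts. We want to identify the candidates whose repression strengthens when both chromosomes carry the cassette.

Each image value arises from the reporter's output at this site, the candidate's effect on it, and the conversion of that output into pigment. Even without a silencer, homozygosity can raise mini-white pigment far beyond twofold. Camera calibration does not remove this effect, so a twofold benchmark could miss real hits.

We will therefore exchange a fragment-free cassette into the same site and orientation, and photograph both zygosities alongside the candidates. Too little is known to predict its increase.

Each candidate's pairing-sensitive silencing score will be its heterozygote/homozygote pigment ratio divided by that of the fragment-free cassette. A hit requires a score clearly above 1 after uncertainty from all four groups is included, even if its homozygotes look darker.

We will tabulate the four means and the control/candidate ratio at each zygosity. Eyes near background or color saturation will be flagged and checked by extraction. Hits and the control will be retested in a Polycomb mutant background, including cassette homozygotes. All calls will apply only to this site until repeated elsewhere with local controls.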